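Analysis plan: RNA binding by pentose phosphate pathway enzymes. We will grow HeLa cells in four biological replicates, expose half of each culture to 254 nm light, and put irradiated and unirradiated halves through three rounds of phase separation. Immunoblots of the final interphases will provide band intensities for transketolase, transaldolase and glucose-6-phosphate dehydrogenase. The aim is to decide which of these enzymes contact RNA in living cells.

A table of UV enrichments could list nonbinders as binders. Even after repeated extraction, irradiation raises the recovery of some proteins with no detectable RNA attached. Our primary outcome will therefore be the gain in each enzyme's normal-mass band when RNase removes the RNA that slows its migration.

**Preparation.** Each 200 µL interphase suspension in guanidinium-phenol will be emulsified with about 7% chloroform and overlaid with four parts of 3.75 M lithium chloride in 50% isopropanol. Slow inversion with a one-minute rest will be repeated at least four times. After vortexing, centrifugation (14,000 × g, five minutes) and a 95% methanol wash, we will deplete DNA and reprecipitate.

**Measurement.** Equal aliquots will spend two hours at 37 °C with or without RNase Cocktail (2 µL per 15 µg RNA, at least 0.2 µL). Blots will include input and unirradiated material.

**Acceptance.** Nucleolin must strengthen, and β-tubulin must be absent or unchanged. Failing either, we will troubleshoot.

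**Calls.** A clear gain confined to irradiated samples will count as binding. Since gels can miss binders, the remaining enzymes will be recorded as unproven and sent for an independent in-cell assay.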